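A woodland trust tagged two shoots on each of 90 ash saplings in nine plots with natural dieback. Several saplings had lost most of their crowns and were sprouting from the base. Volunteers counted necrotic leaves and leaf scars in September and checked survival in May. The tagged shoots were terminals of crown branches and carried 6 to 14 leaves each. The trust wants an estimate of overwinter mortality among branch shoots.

Begin with where the deaths come from. Suppose a fraction f of tagged shoots are very vigorous and die with probability s, while the rest die with probability m. Among N shoots, the expected number of deaths is N(1 − f)m + Nfs. Dividing by N gives a pooled mortality of (1 − f)m + fs, which falls below m by f(m − s).

That gap matters when tags land on shoots with more than 20 leaves, usually collar sprouts, because these can stay healthy on badly damaged trees. Here every tag is on a crown branch and no shoot exceeds 14 leaves. The basal growth never entered the sample, so f is zero and the ordinary pooled proportion estimates m.

Go ahead and divide dead shoots by shoots with a known outcome. Treat any killed by girdling below the annual growth as missing, since their own leaves may not have been the source. For a confidence interval, fit a binomial model with tree and plot random effects. All the shoots belong in one analysis.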